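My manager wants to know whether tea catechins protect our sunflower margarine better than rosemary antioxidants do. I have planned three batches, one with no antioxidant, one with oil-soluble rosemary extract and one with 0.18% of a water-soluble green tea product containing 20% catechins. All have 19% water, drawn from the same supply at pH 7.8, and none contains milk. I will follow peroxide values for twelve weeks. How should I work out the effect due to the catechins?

A straight comparison would credit or blame the catechins for anything caused by a change in acidity. Your plain and rosemary batches should stay near pH 7.8, while the tea batch could fall to between 4 and 4.5. Catechins are too weak to do that, but the rest of the product may carry acid added to preserve them. Acidity alters both metal solubility and catechin stability, so it can affect oxidation.

Start by dissolving your tea product in the process water at 9.5 g/L, which is 1.8 g per kilogram divided by 0.19, and read the pH. The large drop is known from only one product, and yours may differ.

If the pH falls, add an antioxidant-free batch and a rosemary batch, both acidified to match. Use the supplier's acidulant if one is declared, remembering that citric acid also binds metals. Verify the match by separating each margarine at 80 °C and measuring its water after cooling.

Then compare peroxide curves among the three acidic batches to judge the antioxidants. The difference between the two antioxidant-free batches shows what acidification itself contributes.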